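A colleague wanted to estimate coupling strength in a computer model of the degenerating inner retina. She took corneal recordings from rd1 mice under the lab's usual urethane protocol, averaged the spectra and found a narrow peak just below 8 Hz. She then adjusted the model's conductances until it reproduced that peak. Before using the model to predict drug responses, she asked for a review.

The model has been fitted to a retina altered by urethane. A slow peak roughly 1 Hz wide is characteristic of that anaesthetic, and the fitted conductances will absorb its effect and carry it into every prediction. A good fit cannot reveal this problem.

She should collect new targets under ketamine/xylazine, which gives a peak near 10-15 Hz and about 5 Hz wide. That frequency agrees with isolated retina and persists with paralysis and ventilation. Ketamine is also the better mechanistic choice, since blocking NMDA receptors leaves the isolated rhythm unchanged.

The intraperitoneal doses are 87.5 mg/kg ketamine and 10 mg/kg xylazine, with 10% ketamine supplements starting within the hour and no benzodiazepines. She should average artefact-free five-second spectra, separate Gaussian peaks from the aperiodic background in log power, and refit the model to each animal's centre and width (2.355 standard deviations). The old files still demonstrate that oscillations exist, but must not be pooled with the new ones.

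Direct evidence is scant and excludes awake animals, so she should test her predictions across a range of target frequencies.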